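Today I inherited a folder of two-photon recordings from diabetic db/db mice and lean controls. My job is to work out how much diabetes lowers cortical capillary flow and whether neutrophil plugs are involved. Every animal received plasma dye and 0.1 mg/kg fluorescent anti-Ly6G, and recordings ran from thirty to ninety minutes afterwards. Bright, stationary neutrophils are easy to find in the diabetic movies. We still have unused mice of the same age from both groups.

Most people would start by comparing the group means, trusting a shared injection to cancel out. That requires both groups to respond equally. In amyloid mice, this dose can raise flow without depleting neutrophils, probably by weakening adhesion, while healthy controls have too few stalls to benefit. My diabetic mice could be partly rescued too. The plugs I can see tell me nothing about those already released.

The amyloid evidence is narrow, labs report mixed results, and carrying it over to diabetes is only a plausible guess. I need to test it here.

1. I will calculate the existing deficit as d = 1 − (diabetic flow)/(lean flow).
2. In the unused mice, I will record flow with only plasma dye present and count unmoving shadows. This matters most, because it gives the untreated deficit and stall frequency directly.
3. I will then give our usual antibody dose or vehicle within each group and revisit the same vessels through ninety minutes. The label will identify the remaining cells, though stall counts and durations may now run low.
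4. I will test the genotype-by-treatment interaction, with mice as replicates. After allowing for vehicle drift, I will estimate the fractional flow rise over our recording window, calling it a in diabetics and w in lean mice.
5. I will estimate the old cohort's untreated deficit as 1 − (1 − d)(1 + w)/(1 + a). If d were 0.12, a were 0.10 and w were zero, an apparent 12% would become 20%.
6. I will bootstrap animals to carry through the uncertainty in all three inputs, then compare the estimate with the baseline deficit from step 2.

If I cannot use those mice, I will report a deficit after anti-Ly6G that may understate the untreated one. I will not import a correction from amyloid work.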